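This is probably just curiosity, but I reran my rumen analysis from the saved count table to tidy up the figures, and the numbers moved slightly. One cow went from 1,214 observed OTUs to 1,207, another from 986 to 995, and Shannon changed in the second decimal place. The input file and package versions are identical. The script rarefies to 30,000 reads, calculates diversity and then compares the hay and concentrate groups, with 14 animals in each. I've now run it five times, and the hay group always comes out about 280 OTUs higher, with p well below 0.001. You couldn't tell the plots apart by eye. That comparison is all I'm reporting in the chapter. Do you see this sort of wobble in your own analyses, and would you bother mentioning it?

That wobble is normal, and nothing is wrong. Rarefying draws a random 30,000 reads from each sample, so a few rare OTUs drop in or out each time. Shifts of under ten OTUs don't matter beside a group difference of 280.

Put set.seed(1) before the rarefaction step if you're in R, or set rngseed in phyloseq's rarefy_even_depth, then regenerate the figures and numbers together so they match. Just state in the methods that samples were randomly subsampled to 30,000 reads, and give the seed. The wobble itself needs no mention.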